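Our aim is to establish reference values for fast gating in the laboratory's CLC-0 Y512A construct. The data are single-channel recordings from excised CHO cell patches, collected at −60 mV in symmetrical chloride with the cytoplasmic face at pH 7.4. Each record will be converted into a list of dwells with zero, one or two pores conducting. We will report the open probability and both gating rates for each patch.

Because Y512A's slow gate still shuts often, trimming visible gaps would leave closures under 200 ms that bias open probability and opening rate downward. We will therefore obtain the fast closed-time constant from the initial linear region of the semilogarithmic cumulative distribution of zero-current dwells. Any such dwell exceeding five time constants, approximately 50 ms, will be omitted before calculation, together with the transitions into and out of it. As this threshold is conventional, we will also try four to ten time constants and state how much time was omitted.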